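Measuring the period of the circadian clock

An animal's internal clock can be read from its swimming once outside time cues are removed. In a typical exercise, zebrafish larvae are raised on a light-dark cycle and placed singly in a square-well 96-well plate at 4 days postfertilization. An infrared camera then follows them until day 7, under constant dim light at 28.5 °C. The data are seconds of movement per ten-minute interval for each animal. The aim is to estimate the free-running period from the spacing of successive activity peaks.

With so few cycles available, the last peak matters as much as the first. Keep conditions steady by sealing the plate with optical adhesive film. Although suffocation seems a risk, larvae of this age show no evident harm.

Open wells lose water, and losing a fraction f multiplies the salt concentration by 1/(1 − f). A well that loses a fifth of its volume becomes a quarter saltier. Daily refilling reverses this abruptly and adds a recurring disturbance to an experiment meant to have no time cues.

Fill wells to the rim with embryo medium, roughly 650 µL each. Dry the rims, apply clear qPCR film from one edge, and press around every well. Set detection thresholds through the film, then leave the plate closed throughout. Exclude wells containing bubbles, which can confuse tracking, and load spare larvae to compensate. Inspect again for bubbles and leaks afterward.

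Sealed larvae reportedly stay vigorous longer, but the benefit is unquantified and the role of salinity is untested. If peaks fade, check health, temperature, and the seal, and compare siblings in sealed and refilled plates.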